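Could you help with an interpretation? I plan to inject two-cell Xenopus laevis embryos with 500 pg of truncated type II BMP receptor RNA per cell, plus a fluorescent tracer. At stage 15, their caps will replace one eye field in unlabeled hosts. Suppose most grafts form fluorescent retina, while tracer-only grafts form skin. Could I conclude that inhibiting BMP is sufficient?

Most people would ask whether the host rebuilt the eye, but your tracer identifies the retina as donor tissue. My concern is that one reagent stands in for one pathway. Treated minus control includes everything a reagent changes, so an effect on a neighbouring process can enlarge or shrink the apparent role of the target. Lake ecologists meet this with BES, an inhibitor of methane-making microbes. It can also stimulate methane production, possibly through photosynthetic bacteria, so subtraction undercounts the intended microbes.

Your error would run the other way. At 500 pg, the receptor can remove most Activin/Nodal–Smad2 signaling while leaving about half of BMP signaling, probably because the pathways share ligands and receptor partners. Blocking both favors retina, so BMP inhibition could get too much credit. You could conclude only that the construct promotes retina.

Other labs' findings are mixed, so check your own caps. Inject 0, 30, 60, 125, 250 and 500 pg per cell, and blot at stage 15 for phospho-Smad1/5/8, phospho-Smad2, both total Smads and a loading control. Phospho-Smad2 is faint, so load 20–75 µg of protein prepared with phosphatase inhibitors. Graft at the strongest dose that spares Smad2. There may be none, in which case call the treatment dual inhibition. Sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells, so compare with and without Activin/Nodal inhibition before extending the claim beyond frog caps.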